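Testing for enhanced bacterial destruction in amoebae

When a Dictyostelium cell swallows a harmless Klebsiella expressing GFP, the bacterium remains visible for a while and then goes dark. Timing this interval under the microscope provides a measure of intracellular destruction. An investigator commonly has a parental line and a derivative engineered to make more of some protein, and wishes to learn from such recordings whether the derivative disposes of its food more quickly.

The decisive step comes before imaging: the control must be made slow enough to be overtaken. Amoebae from early exponential cultures, near 7 × 10⁵/mL, finish within 3–5 minutes, so even a real improvement may be invisible. Growth to 2–5 × 10⁶/mL can stretch the fluorescence half-life to about 17 minutes without obvious harm to ingestion.

Begin with the parent alone, sampling cultures at 0.7, 2, 3.5 and 5 × 10⁶/mL. Select the least dense at which half the bacteria go dark in 15–20 minutes and the amoebae still crawl and eat normally. Settle this before examining the derivative. Repeat the calibration for any new strain or culture format, as the effect is unexplained and has been described for just one host background and bacterial strain.

Bring both lines to the chosen density by dividing it by 2^(t/d) to obtain each inoculum, with t the hours of growth and d the line's doubling time. Close matching is essential, since a more crowded parent makes an ordinary derivative look fast.

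Wash both organisms in phosphate buffer (pH 6, 100 mM sorbitol), let the bacteria settle, and add roughly a third as many amoebae. Collect five planes, spaced by 3 µm, every 30 seconds for two hours. The stack prevents a bacterium leaving focus from being scored as destroyed. Follow around 30 bacteria per line in each of eight independent experiments, each with its own control.

Plot Kaplan–Meier survival from engulfment, censoring tracks that end while still fluorescent, and integrate each curve from 0 to 75 minutes. Relative destruction capacity is 100 × parental area / derivative area, and exceeds 100 when the derivative is faster. The experiment is the unit of replication.

Finally, confirm that the parent stayed slow, that harvest density does not explain the differences, and that the lines have similar phagocytosis and macropinocytosis rates. An advantage found this way may not extend to sparse cultures. Skip the slowing if the control is already slow or a killing defect is expected.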